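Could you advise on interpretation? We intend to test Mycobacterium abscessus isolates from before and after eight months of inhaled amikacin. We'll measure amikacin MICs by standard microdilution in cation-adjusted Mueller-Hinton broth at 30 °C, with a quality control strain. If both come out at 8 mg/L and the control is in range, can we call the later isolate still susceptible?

You'd be relying on a flat result in one culture format, which misleads when resistance shows only in another. That happens in this species with durlobactam: PonA1 loss can lift the agar MIC more than sixteenfold while broth barely registers it. The discrepancy is unexplained, and is no reason to distrust broth for other drugs.

Your drug is amikacin, for which broth microdilution is the reference method and has established breakpoints. Its classic acquired resistance, from a ribosomal RNA mutation, gives very high MICs in broth.

So yes. Read the trays once the growth control is adequate, usually at three to five days, and report 8 mg/L as susceptible and unchanged.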